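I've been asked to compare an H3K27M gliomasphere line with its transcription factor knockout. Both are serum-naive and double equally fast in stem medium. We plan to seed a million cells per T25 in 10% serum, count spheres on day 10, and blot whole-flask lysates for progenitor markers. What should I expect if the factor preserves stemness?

A generally sickly knockout would be the obvious concern, but the matching doubling times argue against it. I'm less happy about judging stressed cells on a single early date. Until it has had time to recover, a population that can come back looks like one that can't. Toxoplasma repair mutants that survive atovaquone get scored as dead this way, because they haven't yet cleared visible patches in their host cells.

My latecomers would be the controls. On day 10, I expect both genotypes to be flat and attached, with a modest difference at best, and I could wrongly dismiss the factor. Controls may regrow spheres only after two to three weeks of die-off.

So I'll keep the flasks in serum, returning floating cells at each feed, and count re-emerged spheres at weeks four to five. I'll also lyse spheres and adherent cells separately, since attached controls can silence the factor and resemble knockouts.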